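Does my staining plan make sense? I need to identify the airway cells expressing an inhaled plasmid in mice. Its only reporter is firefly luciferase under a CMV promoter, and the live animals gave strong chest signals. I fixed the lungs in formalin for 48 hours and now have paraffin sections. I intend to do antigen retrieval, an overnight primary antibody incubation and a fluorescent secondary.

A cell full of fluorescent protein can stand out even when only part of its fluorescence survives embedding. With plentiful TagGFP2 or mScarlet, that justifies dewaxing, rehydrating and viewing a DAPI-mounted slide first, although survival differs between labs and needs checking against a stained neighbor.

Your reporter, however, is luciferase. It makes light by reacting with luciferin, so there is no reporter fluorescence to preserve. Go ahead as planned: dewax, rehydrate, retrieve, block, and apply anti-luciferase followed by your secondary. Stain untreated lung alongside it and photograph both at the same exposure.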